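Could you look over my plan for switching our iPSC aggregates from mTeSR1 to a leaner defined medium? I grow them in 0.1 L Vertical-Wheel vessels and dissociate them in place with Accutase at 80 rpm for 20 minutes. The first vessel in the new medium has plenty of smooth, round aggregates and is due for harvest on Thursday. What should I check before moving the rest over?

Most people would check viability first, but lysed cells never reach the counter, so it can exceed 80% with half the harvest gone. Measure recovery instead. Before settling, pellet 3 mL of well-suspended culture and digest it unstirred in 1 mL Accutase at 37°C for the same 20 minutes, triturating only at the end. Divide its cells/mL by three and multiply by the remaining culture volume. Recovery is total harvested cells divided by that number. Compare it with replicate mTeSR1 harvests. Because enzyme time matches, a large shortfall suggests medium-dependent shear sensitivity rather than overdigestion. That explanation is unproven, so test slower stirring.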